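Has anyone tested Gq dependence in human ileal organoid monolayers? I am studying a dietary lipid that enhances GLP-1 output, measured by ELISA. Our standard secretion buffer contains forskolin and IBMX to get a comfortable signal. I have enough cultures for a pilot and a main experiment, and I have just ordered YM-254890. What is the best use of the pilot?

First test each candidate stimulus with and without YM-254890, leaving out the lipid, and choose one that YM spares. Make 300 nM PMA (phorbol ester) your leading candidate, alongside 50 mM KCl and your current mixture.

In mouse GLUTag cells, even 100 nM YM reduces forskolin/IBMX-stimulated GLP-1 output, whereas PMA-stimulated output holds up. The same behavior in your monolayers could make the lipid look Gq-dependent when only the background had fallen. That evidence comes from one cell line, which is why organoids need their own check. Finally, confirm that the lipid still works with your chosen stimulus.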